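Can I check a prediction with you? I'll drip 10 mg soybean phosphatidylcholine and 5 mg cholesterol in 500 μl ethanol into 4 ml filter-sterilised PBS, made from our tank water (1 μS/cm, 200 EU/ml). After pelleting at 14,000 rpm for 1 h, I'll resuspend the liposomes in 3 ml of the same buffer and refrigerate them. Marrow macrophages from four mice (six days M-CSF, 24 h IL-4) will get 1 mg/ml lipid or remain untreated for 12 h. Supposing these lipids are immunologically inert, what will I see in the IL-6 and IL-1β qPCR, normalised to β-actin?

Imagine you finish with quiet untreated cells, steady β-actin and four mice in agreement, yet wrongly conclude that the lipids are inflammatory. Working backwards, those checks cannot see anything that arrives with the liposomes, because only the treated wells receive your PBS.

That PBS carries 200 EU/ml of endotoxin. Low conductivity only tells you that ions are scarce, and a sterilising filter removes bacteria while passing their LPS. With full recovery, 15 mg of lipid in 3 ml gives 5 mg/ml, so dosing at 1 mg/ml makes the culture one-fifth PBS. That is 40 EU/ml, or roughly 4 ng/ml LPS, well above the tens to hundreds of pg/ml that macrophages can detect. Pelleting doesn't help, since you resuspend in the same buffer.

Could the liposomes or IL-4 suppress the response enough? Bilayers can sequester some LPS, but they would need to neutralise roughly 99% of it, which is unlikely for preformed phosphatidylcholine and cholesterol vesicles. IL-4 may temper induction, but these cells retain TLR4 signalling, and both transcripts can remain elevated at 12 hours.

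Even with inert lipids, then, expect IL-6 and IL-1β mRNA to be clearly raised over untreated cells, plausibly tenfold or much more as a rough estimate, because of endotoxin. Remake the liposomes with endotoxin-free PBS and pyrogen-free vessels, test them for endotoxin with a spike-recovery control, and add a volume-matched buffer control. Tank-water PBS alone should reproduce the induction, while clean, inert liposomes should leave both genes near baseline.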